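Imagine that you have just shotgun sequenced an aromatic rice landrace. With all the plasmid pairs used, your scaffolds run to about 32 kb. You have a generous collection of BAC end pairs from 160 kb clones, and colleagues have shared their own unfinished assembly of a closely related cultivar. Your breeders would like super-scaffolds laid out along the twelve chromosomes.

Number your scaffolds along the chromosome. BACs tie one to six to eleven, and two to seven to twelve. Each chain counts the other's sequence as empty space, so your genome swells, and extra BACs mostly repeat those jumps.

You must connect one to two first. Align your colleagues' assembly, provided it is collinear. Although unfinished, it usually continues where yours stops. Join scaffolds that sit uniquely side by side on one of theirs, given two pieces of evidence. Borrow their arrangement and orientation, never their bases. Then bring in the BACs, and finally the map.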